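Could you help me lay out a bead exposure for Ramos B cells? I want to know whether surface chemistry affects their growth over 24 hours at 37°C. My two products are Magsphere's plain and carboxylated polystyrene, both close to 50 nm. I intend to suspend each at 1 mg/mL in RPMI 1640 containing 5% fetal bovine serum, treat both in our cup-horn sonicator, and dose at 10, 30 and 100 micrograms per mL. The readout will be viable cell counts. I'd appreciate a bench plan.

Your shared sonication step is suitable. Identical treatment causes trouble when the comparison includes Magsphere's roughly 50 nm aminated beads, which aggregate on cup-horn sonication in RPMI 1640 with 5% fetal bovine serum. A difference in clumping can then pass for a direct surface effect. Your products are the plain and carboxylated ones, and both stay mostly single after sonication in that very medium. They also change little over 24 hours.

Here is how I would run it.

1. Make a 1 mg/mL suspension of each product in your complete medium, using matching tubes and volumes. Prepare a third tube for the vehicle control, replacing the bead stock with the same volume of its suspending liquid.

2. Sonicate the tubes in the cup-horn at room temperature for 2 minutes at 30 W. Set the pulses to 20 seconds on and 20 seconds off.

3. Seed the cells at one density, low enough to allow a day of growth. Spread replicate wells for each treatment across the plate.

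4. For each 1 mL of final culture, include 10, 30 or 100 microliters of bead suspension to obtain your three doses. Bring every addition to 100 microliters with the vehicle preparation, and give control wells 100 microliters of vehicle alone.

5. Incubate for 24 hours at 37°C, resuspend the cells gently, and count live and dead cells by your usual method.

6. Divide each viable count by the mean for that plate's vehicle controls. Repeat with independent cultures on separate days, and compare the two products at each dose, treating each day as one biological replicate.

Include the bead products, medium and sonicator settings in your methods. Go ahead with the same cup-horn treatment for both bead types, as you intended.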